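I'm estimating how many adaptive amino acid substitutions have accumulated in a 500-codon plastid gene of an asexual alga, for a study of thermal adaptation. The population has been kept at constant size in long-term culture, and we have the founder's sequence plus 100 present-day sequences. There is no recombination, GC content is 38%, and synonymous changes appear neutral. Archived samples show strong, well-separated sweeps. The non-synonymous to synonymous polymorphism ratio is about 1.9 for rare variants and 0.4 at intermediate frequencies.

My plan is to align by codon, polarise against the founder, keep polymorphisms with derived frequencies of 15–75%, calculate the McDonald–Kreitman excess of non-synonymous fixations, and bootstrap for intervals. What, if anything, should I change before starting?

The first steps look safe. Codon alignment should be straightforward, and having the founder removes most of the danger of mispolarising. A GC content of 38% affects the supply of synonymous and non-synonymous mutations, but it does so for both polymorphisms and fixations. Repeated hits should be uncommon over a culture's history, and constant size removes the usual demographic worry.

The fall from 1.9 among rare variants to 0.4 at intermediate frequencies suggests that many amino acid changes are mildly harmful. Your frequency window would normally deal with them, on the assumption that variants held rare by selection almost never fix.

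Here they have another route. A strongly beneficial mutation arises in one cell, and without recombination it carries that cell's entire genome to fixation, including any mildly harmful variants, however rare they were. The driver need not be in your gene, or even in the plastid. Because the sweeps are well separated, there is time for such variants to build up between them.

The passengers should therefore resemble the mutations carried by a randomly chosen cell, provided their cost is small beside the driver's advantage. Your window discards many of them from the baseline while leaving them in the fixation count, where they would be called adaptive. For illustration, ten synonymous fixations predict four non-adaptive replacements at a ratio of 0.4, but twelve if a typical cell carries a ratio of 1.2. Simply substituting 1.9 would probably overcorrect, because each rare variant has only a small chance of being picked up.

I would drop the 15–75% window and weight every polymorphism by its derived frequency. Divide the non-synonymous sum by the synonymous sum, multiply by the synonymous fixations, and subtract that from the non-synonymous fixations. Check this baseline against archived samples taken just before sweeps, and obtain intervals from forward simulations with complete linkage, since bootstrapping treats one shared genealogy as independent observations. I am fairly confident your original plan would overstate adaptation, but much less sure that 500 codons will distinguish the corrected estimate from zero, and any excess would not itself identify temperature as the cause.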